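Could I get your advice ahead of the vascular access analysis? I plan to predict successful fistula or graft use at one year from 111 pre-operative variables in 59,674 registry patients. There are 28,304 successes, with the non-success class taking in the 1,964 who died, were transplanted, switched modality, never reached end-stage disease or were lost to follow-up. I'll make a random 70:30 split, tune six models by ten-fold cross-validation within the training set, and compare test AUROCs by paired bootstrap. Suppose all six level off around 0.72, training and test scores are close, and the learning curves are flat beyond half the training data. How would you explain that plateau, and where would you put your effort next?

My first reading is that you have reached the limit of what these pre-operative variables can tell you. Close training and test scores argue against overfitting, flat learning curves say that more patients will add little, and six tuned models agreeing suggests that the algorithm is not the constraint, assuming they include flexible ones such as boosted trees.

What could undo that is the outcome label. Some of the 1,964 who died, were transplanted or otherwise left follow-up had accesses that would have worked, and wrong labels can also impose a ceiling shared by every model. Are there enough of them? They make up 3.3% of the cohort and 6.3% of the 31,370 non-successes. If about half would have succeeded, roughly 3% of your negative class is mislabelled. Assuming those patients resemble other successes, comparisons against them score 0.5, so correcting the labels would lift an AUROC of 0.72 to roughly 0.727. Even if every one would have succeeded, you would reach only about 0.735. Their effect on training should be similarly small, with nearly 42,000 patients to learn from. That is far too little to explain the plateau.

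So the first reading holds. Whether an access is usable at a year depends heavily on things that happen after your predictors are recorded, including the quality of the anastomosis, vessel remodelling, stenosis, thrombosis, cannulation and timely reintervention. Further tuning cannot recover that information.

I would put the effort into new measurements. For a pre-operative tool, that means better vessel characterisation and surgeon or centre factors, where you lack them. If a later prediction would be useful, add intra-operative flow and duplex findings at around six weeks. Meanwhile, take the simplest model that matches the others and establish its calibration, clinical usefulness and performance in an external cohort.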